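To judge how much thiol they have attached to a thin chitosan coating on gold, chemists measure surface sulfur. Adding more reagent raises the reading, yet much of that sulfur is bound to the metal, probably because thiol displaces the coating. Any reading with two sources exaggerates the one that gets sole credit.

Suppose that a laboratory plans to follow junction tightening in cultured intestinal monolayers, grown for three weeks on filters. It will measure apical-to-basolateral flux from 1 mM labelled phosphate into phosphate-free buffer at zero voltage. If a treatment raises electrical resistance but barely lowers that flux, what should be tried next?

Like sulfur, the tracer has two possible histories. Passage between cells corresponds to sulfur on the coating, and carriage through them to sulfur on the gold. A large carrier contribution would inflate the apparent leak and make real tightening look trivial.

That is only a suspicion in these cultures. However, scarce, saturated carriers can still outpace diffusion: mouse jejunum favours absorption at 2 mM, though not detectably at 70 mM.

A spectrum can sort sulfur, but phosphate looks identical by either route, so the test must use direction. Before raising the dose, reverse both gradient and tracer in matched treated and untreated filters. Paracellular flux should be equal each way. If absorption is greater, judge the treatment by reverse flux divided by concentration.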